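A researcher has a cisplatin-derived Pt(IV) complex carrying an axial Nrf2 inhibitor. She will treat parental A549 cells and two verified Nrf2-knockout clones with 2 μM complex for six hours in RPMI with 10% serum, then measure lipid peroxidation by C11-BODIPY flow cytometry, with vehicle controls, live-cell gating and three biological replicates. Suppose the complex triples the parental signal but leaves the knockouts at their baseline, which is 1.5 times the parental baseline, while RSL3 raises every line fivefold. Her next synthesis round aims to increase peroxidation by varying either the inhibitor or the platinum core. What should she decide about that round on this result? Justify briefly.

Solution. First put every signal on one scale, with untreated parental cells at 1. Treated parental cells reach 3, while knockouts sit at 1.5 with or without complex. The tempting interpretation is that the response requires Nrf2, so the inhibitor deserves the synthetic effort.

A ceiling could produce flat knockouts, but RSL3 takes them to about 7.5, leaving ample room for a response. A clonal accident is unlikely with two verified clones agreeing. Live-cell gating could discard strongly responding knockouts, although extensive death within six hours is doubtful, and the RSL3 result shows that highly oxidised cells can be captured.

The remaining difficulty is that treated parental cells reach twice the level of cells with no Nrf2 at all. If inhibition simply reproduced deletion, the parental signal should stop near 1.5. If platinum supplied an oxidative insult that Nrf2 inhibition unmasked, treated knockouts should reach at least 3. Neither account fits. Acute inhibition might exceed deletion because established knockouts have adapted, which would favour the inhibitor. However, A549 cells have constitutively active Nrf2, and deleting it changes glutathione, NADPH supply and transport. The knockouts might therefore accumulate or reduce less Pt(IV) complex, releasing less of both components, though findings on this are mixed across laboratories. Their silence would then say nothing about which component causes peroxidation. Cellular reductants probably still far exceed the drug, but release over six hours depends on reaction rate, so that excess does not settle it.

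She should hold the synthesis round for one comparison that bypasses prodrug activation: free inhibitor, cisplatin and their mixture alongside the complex, over a short dose range around 2 μM, in the same lines and assay. Inhibitor alone reproducing the pattern would justify varying it, cisplatin activity would support work on the core, and knockouts responding to the mixture but not the complex would implicate delivery or release. It is quite clear that the present result cannot choose between the two, although impaired activation remains only a possibility.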